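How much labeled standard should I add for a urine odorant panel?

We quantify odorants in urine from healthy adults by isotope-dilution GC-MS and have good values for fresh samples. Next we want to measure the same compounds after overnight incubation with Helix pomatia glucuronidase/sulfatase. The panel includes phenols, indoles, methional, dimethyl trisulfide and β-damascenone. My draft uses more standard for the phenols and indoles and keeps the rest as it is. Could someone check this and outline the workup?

Best answer: The three compounds you left unchanged have no obvious conjugation site, yet this treatment can raise them ten- to thirtyfold. Your samples would be underspiked and above the calibration range. Size the spikes from measured release, because functional groups are a poor guide here.

As starting factors, use roughly 10 for methional, 15 for dimethyl trisulfide and 30 for damascenone. Allow about 3 for skatole, 10 for vanillin, 25 for 4-ethylguaiacol and 4-vinylguaiacol, and 600 for indole and guaiacol.

1. Make two standard mixtures. The untreated spike is expected untreated concentration × urine volume. The treated spike is that concentration × treated urine volume × the factor.
2. Take about 50 mL of fresh urine for the untreated measurement. For treatment, incubate 10 mL with 10 mL acetate buffer and 0.2 mL enzyme (at least 100,000 units/mL) at pH 5 and 37 °C for 15 hours.
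3. Add the standards after incubation, since earlier addition may change the results for reactive compounds. Stir with dichloromethane for 30 minutes and isolate by solvent-assisted flavor evaporation.
4. Calibrate analyte-to-standard ratios from 1:5 to 5:1. Pilot several individual urines and move the spikes toward 1:1. Some odorants differ nearly a hundredfold between people, so allow for reruns.
5. Recheck coelution in treated extracts, where trace compounds such as oct-1-en-3-one can become obscured.
6. Investigate surprising increases with urine incubated without enzyme, enzyme in buffered water, and treated urine containing azide to suppress bacteria.

Report the extra methional, dimethyl trisulfide and damascenone as "released or formed by treatment", since their precursors are unknown. The factors rest on thin evidence, especially for damascenone and the substituted guaiacols, so let your pilot overrule them. Measure them afresh for another enzyme, incubation, diet or patient group.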